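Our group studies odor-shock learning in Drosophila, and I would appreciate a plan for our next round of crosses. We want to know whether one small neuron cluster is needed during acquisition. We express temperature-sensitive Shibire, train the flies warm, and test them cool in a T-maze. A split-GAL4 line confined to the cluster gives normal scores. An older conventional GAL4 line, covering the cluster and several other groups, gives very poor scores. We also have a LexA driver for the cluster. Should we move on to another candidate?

Most people would rely on the split-GAL4 result and move on. However, other neurons may compensate when only your cluster is blocked, so the most precise driver can miss a real contribution. Keep the older line and find out whether sparing the cluster restores learning.

1. Map the broad driver with a fluorescent reporter. Record how often each cell group is labeled across brains, and make sure your cluster is reliably included.

2. Establish that the defect concerns learning. Cross paired or unpaired training with warm or cool training temperature, allow recovery, and test everyone cool. Analyze the training-by-temperature interaction by two-way ANOVA. Require normal learning when cool, normal odor and shock responses, and normal learning in warmed parental controls.

3. Remove the effector from the cluster. This cross matters most. Use your LexA driver with LexAop-GAL80 in the broad GAL4, UAS-Shibire background, and compare with siblings lacking the LexA driver. If learning returns after warm training, the spared cells are implicated.

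4. Image a UAS reporter in that background. Signal should vanish from the cluster and persist elsewhere, since stray GAL80 could rescue learning through other cells. Take particular care with faint groups.

5. Retest narrow drivers alone and in combination, checking expression because mixed split halves can label new cells. Set aside genotypes that learn badly when cool. Rescue in step 3 with no defect here suggests redundancy, but the narrow drivers might simply block transmission less effectively.

6. Try chronic silencing with Kir2.1 as a cross-check. It cannot establish timing, and a defect might arise from development or undetected expression.

The support for this reasoning comes from a worm learning circuit, so your crosses must show whether it applies to this cluster. If they yield rescue, conclude that acquisition depends on a circuit containing the cluster, leaving its partners and its role in other tasks open.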